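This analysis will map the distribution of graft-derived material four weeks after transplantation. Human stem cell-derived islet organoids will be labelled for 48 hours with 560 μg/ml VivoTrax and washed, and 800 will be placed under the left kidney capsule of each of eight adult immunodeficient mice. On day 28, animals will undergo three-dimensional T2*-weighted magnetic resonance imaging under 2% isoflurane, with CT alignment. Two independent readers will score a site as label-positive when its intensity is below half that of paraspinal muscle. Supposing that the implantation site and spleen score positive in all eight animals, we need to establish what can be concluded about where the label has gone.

T2*-weighted imaging darkens wherever the magnetic field is locally disturbed, whether by nanoparticles, stored iron or blood products. Adult mouse spleen accumulates iron from recycled red cells and can readily fall below half of muscle intensity without any label. Eight positive spleens therefore cannot establish that label has migrated there. Darkening at the implantation site probably reflects retained particles, since the organoids' own iron is negligible, although surgical bleeding could contribute. Agreement between readers cannot separate these sources. We will therefore add pre-transplant scans and age-matched recipients of unlabelled organoids, and attribute only excess darkening to label. Magnetic particle imaging of excised organs, which barely detects native iron, will confirm its location.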